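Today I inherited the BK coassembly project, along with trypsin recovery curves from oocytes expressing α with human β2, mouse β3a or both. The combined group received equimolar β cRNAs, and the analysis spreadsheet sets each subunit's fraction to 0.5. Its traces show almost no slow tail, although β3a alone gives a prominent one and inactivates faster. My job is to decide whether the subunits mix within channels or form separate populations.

The missing tail at equal doses points to β2 winning the competition for incorporation. Onset cannot explain it, since mouse β3a inactivates two to three times faster. I therefore cannot trust that 0.5.

I will inject β3a at 4, 8, 12 and 24 times the β2 dose, with β2:α near 1:1, using one set of stocks and one oocyte batch. For each excess R, my effective β2 fraction becomes s/(s + R), where s is β2's advantage. I will fit a single s across all the recovery curves for each assembly model, and only then compare residuals.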